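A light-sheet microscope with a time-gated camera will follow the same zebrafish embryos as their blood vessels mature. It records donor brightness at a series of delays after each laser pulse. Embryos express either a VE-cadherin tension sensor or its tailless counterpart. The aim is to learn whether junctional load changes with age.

Gated decays also contain fast autofluorescence, which drags averaged lifetimes down. We will fit two components to each whole field, hold the fast lifetime constant for individual junctions, and analyse the slower one.

Tailless values will not be subtracted automatically, because truncation usually shortens lifetime but occasionally lengthens it. The control must be junctional, steady across regions and ages, and shorter on average than the sensor. Rho-kinase inhibition must shift the sensor towards it relative to vehicle. Donor-only embryos, expected to read longest, will mark zero transfer. Our endpoint is each embryo's change in sensor lifetime.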